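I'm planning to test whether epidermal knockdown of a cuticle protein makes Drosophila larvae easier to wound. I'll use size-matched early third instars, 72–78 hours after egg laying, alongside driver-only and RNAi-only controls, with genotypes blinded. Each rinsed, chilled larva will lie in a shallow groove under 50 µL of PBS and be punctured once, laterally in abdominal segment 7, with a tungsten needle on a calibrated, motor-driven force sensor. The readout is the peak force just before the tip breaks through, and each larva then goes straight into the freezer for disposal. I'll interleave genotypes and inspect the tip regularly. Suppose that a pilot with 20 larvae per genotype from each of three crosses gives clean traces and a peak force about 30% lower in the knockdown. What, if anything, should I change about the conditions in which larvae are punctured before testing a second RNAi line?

A larva missing a cuticle protein may be leakier than its controls, so the same handling could leave it with a different water content and body pressure. In air, I would worry that it dried faster and met the needle with a slacker body wall. Your larvae are under PBS, though, which prevents evaporation during the measurement and is close enough to hemolymph in osmotic strength that a brief immersion should move little water. Rinsing also removes food that might cling more to an altered surface.

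The knockdown could also squirm or brace less, but chilling suppresses muscle activity and the groove limits rolling. Cold and wetting may shift the absolute force, yet I see no particular reason for them to create a gap between genotypes. Tip wear and gradual warming of the rig are spread across groups by interleaving, while the fixed site and size matching keep the geometry comparable. Any effect on bleeding, clotting or survival in PBS comes after the peak you record, and since the larvae go straight into the freezer, it cannot enter your result.

What remains arises before the larva reaches the groove. At 25°C, your window falls just after the second molt, when the new cuticle is still thickening. If the knockdown delays development by a few hours, you could be puncturing younger cuticle. Size matching makes a large delay unlikely, but it is a rough guide to time since molting, and a second RNAi line could share the same delay. I think a weaker body wall is the likelier explanation for a 30% drop with clean traces across three crosses, although timing could contribute to its size. An off-target effect is the other open possibility, and your next experiment addresses that.

I would leave the puncture conditions exactly as they are, and I am fairly confident of that. Go ahead with the second line and its matching controls. As you rear them, note when each genotype molts, and if the knockdown lags, collect by hours since the molt.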